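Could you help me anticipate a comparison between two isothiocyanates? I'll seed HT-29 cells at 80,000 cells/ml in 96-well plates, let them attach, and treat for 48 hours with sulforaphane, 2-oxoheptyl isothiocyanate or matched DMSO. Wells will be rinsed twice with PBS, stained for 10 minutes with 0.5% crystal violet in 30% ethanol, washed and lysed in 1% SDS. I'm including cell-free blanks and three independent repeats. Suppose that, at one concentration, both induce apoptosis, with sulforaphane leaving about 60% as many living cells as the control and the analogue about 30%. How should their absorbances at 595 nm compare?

The analogue wells should read about half as high as the sulforaphane wells. After blank subtraction, expect roughly 60% of the DMSO absorbance for sulforaphane and 30% for 2-oxoheptyl isothiocyanate. If the corrected control were 1.0, for example, they would read about 0.6 and 0.3.

Crystal violet binds protein and DNA in whatever remains on the plastic, so the dye released by SDS roughly tracks the number of attached cells. It cannot tell living cells from dead ones, which might make you wonder whether apoptotic cells will inflate the readings. However, apoptotic HT-29 cells round up and detach, and after 48 hours most will be floating or loose enough to leave with the two PBS rinses. The few still attached could raise both treated values slightly, but it would take substantial retention in the analogue wells to obscure a twofold difference.

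Your cell-free blanks account for dye held by the plastic, and three independent repeats should comfortably resolve the order: DMSO highest, then sulforaphane, then the analogue.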